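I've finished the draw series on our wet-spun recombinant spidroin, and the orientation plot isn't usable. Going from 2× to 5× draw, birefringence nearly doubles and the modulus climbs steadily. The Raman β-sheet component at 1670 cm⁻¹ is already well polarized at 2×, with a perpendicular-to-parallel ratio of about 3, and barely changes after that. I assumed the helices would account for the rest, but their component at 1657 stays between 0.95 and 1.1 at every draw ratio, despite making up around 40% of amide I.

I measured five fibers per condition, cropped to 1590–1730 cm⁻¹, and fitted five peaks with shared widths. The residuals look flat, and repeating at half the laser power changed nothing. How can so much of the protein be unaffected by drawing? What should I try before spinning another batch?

That protein probably is responding to drawing, and your 1657 component isn't reporting it. Spidroin can form both α- and 3₁-helices, which overlap here. Aligned α-helices scatter more strongly along the fiber, while 3₁-helices and other extended segments scatter more strongly across it, so a mixture can stay near one as both align. Your crop excludes the bands that test this. Disordered chains and turns contribute too. Flat residuals don't show that you have separated them, and 40% of amide I needn't mean 40% helix. Your results fit sheets that orient early, followed by alignment of the chains between them.

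First, go back to the full spectra, or reacquire 400 to 1800 cm⁻¹ for 2× and 5×. Check that the polarizations weren't normalized separately, which can flatten real trends, and plot parallel minus perpendicular at each draw without fitting. Then fit each pair jointly over 1150 to 1750, including the helical bands near 1266 and 1416, sheet near 1230 and disordered near 1250. Include 1241, but never rely on it alone, since it mixes helix and sheet. Examine the α-helical polyalanine band near 525 too. There is no need for more laser power tests.

If 1266 and 1416 grow more polarized with draw while 1657 stays flat, helices are aligning, probably of both types. Check that the 1266 trend survives changes to neighboring widths, and keep it qualitative, since helix proportions affect it too. Call the helices consistent with random only if all their bands are isotropic.

Drawing may also convert the segments it aligns into β-sheet, leaving an unoriented remainder. More sheet at the same orientation would raise birefringence and modulus without moving either ratio. Look for a rising sheet fraction in an approximate orientation average, such as parallel plus twice perpendicular. A steady fraction argues against this.

The most useful independent check is polarized FTIR on your existing fibers, starting with five each at 2× and 5×, at 4 cm⁻¹ resolution and about 256 scans, with a background for each polarization. Aligned α-helices absorb more along the fiber near 1655 and across it near 1545, but mixtures can cancel here too, so include 1265. Amide I tends to saturate above roughly 5 to 10 µm thickness, so use longitudinal sections if necessary.

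If that remains ambiguous, run wide-angle X-ray scattering on bundles and analyze the crystalline arcs and amorphous halo separately. I wouldn't spin again yet. Plot birefringence as your overall orientation measure, with the 1670 ratio alongside it as sheet orientation.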